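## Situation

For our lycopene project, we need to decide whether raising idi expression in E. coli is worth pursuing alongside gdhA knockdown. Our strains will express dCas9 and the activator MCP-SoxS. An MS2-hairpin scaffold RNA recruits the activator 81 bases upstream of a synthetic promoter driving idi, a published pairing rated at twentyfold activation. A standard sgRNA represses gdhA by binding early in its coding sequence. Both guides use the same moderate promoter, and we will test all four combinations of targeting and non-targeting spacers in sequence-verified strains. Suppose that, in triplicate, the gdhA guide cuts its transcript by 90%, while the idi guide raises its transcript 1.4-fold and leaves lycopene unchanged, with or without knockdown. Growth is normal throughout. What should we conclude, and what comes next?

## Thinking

Flat lycopene could mean that Idi is not limiting, but you would see the same thing if Idi were limiting and you had barely raised it. A 1.4-fold transcript increase, against an expected twentyfold, cannot separate those possibilities. The useful question is why activation was so weak.

Inactive or absent dCas9 does not fit the 90% repression of gdhA. A construction error is unlikely in sequence-verified strains, and normal growth argues against serious toxicity. Activation is sensitive to spacing and spacer sequence, but you are using an established pairing, so those are not my first suspects. Too little MCP-SoxS or high basal idi expression remains possible, since nothing here tests either.

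Competition between the guides might seem excluded because activation is equally poor with and without knockdown. However, your strain without knockdown still makes a non-targeting sgRNA, which can occupy dCas9 just as well as the targeting one. All four strains therefore carry the competitor. Using the same promoter does not ensure equal shares either, because a hairpin-extended scaffold RNA may be less stable or load less well than a standard sgRNA. Strong repression alongside feeble activation is what that imbalance could produce, and swapping spacers would never reveal it. Results on whether a standard sgRNA suppresses activation this way differ between labs. This is my leading suspicion, although the data do not establish it.

You can test it by removing the sgRNA cassette entirely and measuring idi transcript beside the existing strain that carries the non-targeting sgRNA. Restored activation would implicate competition and justify rebalancing the guides, while continued weakness would point to the activator or promoter. Your project decision need not wait for that repair, because an ordinary inducible promoter can raise idi without using dCas9.

I am confident that you have shown gdhA knockdown but have not yet tested the value of substantially more idi. Keep it in the project, run the cassette removal, and titrate inducible idi with and without knockdown, confirming the rise in expression. Drop idi only if lycopene stays flat across a large, measured increase.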